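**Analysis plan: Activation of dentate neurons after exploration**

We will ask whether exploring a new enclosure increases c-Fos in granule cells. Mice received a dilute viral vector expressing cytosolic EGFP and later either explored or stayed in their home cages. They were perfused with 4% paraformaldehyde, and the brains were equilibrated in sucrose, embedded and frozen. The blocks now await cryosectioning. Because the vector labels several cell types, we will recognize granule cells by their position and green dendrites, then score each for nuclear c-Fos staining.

Images of filled neurons arise because soluble EGFP spreads through the cytoplasm into the dendrites. The outline lasts only while that protein stays in place. When unfixed tissue is frozen, thawed and air-dried, the signal disappears, apparently through damaged membranes. Laser capture by shape from such tissue therefore calls for a multipass transmembrane fusion, such as eNpHR3.0-YFP, which remains visible after ethanol and xylene. If only cell bodies are needed, EGFP deserves a pilot first, with fresh embedding and sections held frozen until rapid dehydration.

These brains were perfused with paraformaldehyde before freezing. Their EGFP is already crosslinked in place, so we will keep the reporter and use ordinary histology.

1. We will code the blocks to hide group assignment, then cut 40 µm sections and take every sixth one through the injected region from a random start.
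2. We will wash, permeabilize and block the sections, stain for c-Fos with a far-red secondary antibody, counterstain nuclei, and mount in aqueous medium. Each batch will contain both groups and a control lacking primary antibody.
3. We will acquire confocal stacks at 40× with constant settings that avoid saturation.
4. With the c-Fos channel hidden, we will accept cells whose somata lie in the granule layer and whose spiny dendrites enter the molecular layer. Cells too truncated or crowded to classify will be excluded and tallied.
5. We will score nuclei against a background-based threshold chosen before the groups are revealed.
6. For each mouse, we will divide the number of accepted cells positive for c-Fos by the total number accepted.
7. We will compare these fractions using Welch's t-test, with the mouse as the experimental unit, and report the difference with its 95% confidence interval.

Our conclusions will apply to the granule cells that the vector labels.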